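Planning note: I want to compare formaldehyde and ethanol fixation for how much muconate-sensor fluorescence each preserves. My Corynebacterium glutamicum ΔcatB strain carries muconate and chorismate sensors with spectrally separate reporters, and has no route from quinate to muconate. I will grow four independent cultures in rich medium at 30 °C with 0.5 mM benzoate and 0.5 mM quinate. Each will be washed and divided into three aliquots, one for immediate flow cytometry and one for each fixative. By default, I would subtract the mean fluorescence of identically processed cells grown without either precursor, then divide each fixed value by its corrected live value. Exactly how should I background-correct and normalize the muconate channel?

Your subtraction works if the cells grown without precursors have the same background in the muconate channel as the induced cells after the same treatment. Formaldehyde can add autofluorescence, and ethanol can extract fluorescent metabolites and alter scatter, but your identically processed blanks account for both.

The blank does lack quinate as well as benzoate, so it is worth asking whether quinate contributes anything to that channel. It cannot become muconate in your strain, and any response of the chorismate sensor is spectrally separate. At 0.5 mM, each precursor supplies less than 0.1 g/L of substrate, which is unlikely to change cell size or autofluorescence much in rich medium. A quinate-only blank would therefore add little.

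The blank also contains any basal expression of the muconate reporter, so subtracting it removes some real reporter fluorescence. That would matter for measuring total reporter, but basal and induced molecules are the same protein and should survive fixation in the same proportion, leaving the retention ratio unchanged. Likewise, leakage of muconate from ethanol-treated cells is harmless, because you measure reporter that has already been made. Loss or denaturation of the reporter itself is part of what you want to measure. Dividing by the chorismate signal would obscure that loss, since that reporter has its own sensitivity to fixation.

None of these poses an appreciable risk of bias, so use your default. For each culture and fixative, calculate retention as (fixed induced mean − fixed no-precursor mean) divided by (live induced mean − live no-precursor mean), with the blank in the numerator treated with that same fixative. Use arithmetic means of linear-scale, single-cell fluorescence at unchanged detector settings, and compare formaldehyde with ethanol as paired values across the four cultures.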